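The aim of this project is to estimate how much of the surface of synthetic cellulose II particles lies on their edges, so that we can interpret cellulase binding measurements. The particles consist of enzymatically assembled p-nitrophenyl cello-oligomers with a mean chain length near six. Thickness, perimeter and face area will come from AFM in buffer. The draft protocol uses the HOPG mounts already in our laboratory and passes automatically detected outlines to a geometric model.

The edge estimate depends on trustworthy outlines, so imaging will move to freshly cleaved mica, where these particles appear as rigid sheets. Graphite yields soft, circular, poorly tracked features whose credible heights would conceal unreliable perimeters and areas. We will air-dry 60 µL of 4 mg/mL suspension on 1 cm² for 16 hours, rinse, and rehydrate in acetate buffer. For isolated sheets, edge area will be perimeter multiplied by thickness. The estimates will describe dried, rehydrated particles on mica, which may differ from those suspended in the binding assay.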